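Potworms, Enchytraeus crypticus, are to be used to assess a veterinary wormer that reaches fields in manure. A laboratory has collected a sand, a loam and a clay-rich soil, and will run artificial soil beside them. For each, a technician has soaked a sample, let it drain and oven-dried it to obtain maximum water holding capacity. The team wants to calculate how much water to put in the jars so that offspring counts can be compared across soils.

Offspring counts reflect both the drug and the animals' water balance. A soft-bodied worm must keep its water against the soil's suction, and capillary suction varies inversely with pore radius. As soil dries, wide pores empty first, leaving water in ever narrower ones.

Capacity records only the total held when wet. Removing 40% of it leaves artificial soil with loosely held water, but can take fine soil to around −1,600 hPa. Thus the customary 40–60% suits the former and can parch the latter. It follows that suction h must be fixed and water content allowed to differ.

Measure volumetric content θ at suctions from 1 to at least 320 hPa in samples packed like the jars. Fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n), where θr and θs are residual and saturated contents and α and n describe shape. Evaluate it at h = 40 hPa (pF 1.6), approximately artificial soil at 55% of capacity. Total water per jar is then dry mass × θ × water density/dry bulk density, often 65–80% of capacity in natural soils.

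This target comes from limited earthworm work, so verify potworm reproduction in undosed jars.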